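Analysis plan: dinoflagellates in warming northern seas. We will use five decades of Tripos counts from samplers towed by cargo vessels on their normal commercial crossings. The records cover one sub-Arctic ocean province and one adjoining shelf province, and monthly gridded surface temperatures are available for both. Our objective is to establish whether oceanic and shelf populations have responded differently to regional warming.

The conventional analysis would adjust counts for latitude and month, then set their trends against each province's warming rate. However, offshore tows may show no warming at all, because sampling bias can equal or exceed the climate signal. Shelf tows may meanwhile track their province, creating a false contrast in sensitivity. Evidence for this shelf and ocean pattern is limited, so we will test both provinces.

After excluding areas that are largely ice-covered or remote from shipping, we will draw two datasets per province from one temperature product. One will contain all cells and months, and the other only those sampled, binned and weighted as for Tripos. To each we will fit temperature = month effect + a × centered latitude + b × year + error.

Our decision will rest on the year slopes and their intervals. Monthly means will be compared separately, since consistently cold samples can still have the correct trend.

Where slopes agree, the planned comparison will proceed. Where they remain different, Tripos trends will be reported for sampled waters only, without attribution to regional warming.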